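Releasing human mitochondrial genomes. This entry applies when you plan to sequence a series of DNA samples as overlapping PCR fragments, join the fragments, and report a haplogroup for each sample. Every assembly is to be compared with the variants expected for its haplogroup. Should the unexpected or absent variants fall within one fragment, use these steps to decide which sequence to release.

1. Hold the whole assembly. The discordant fragment is usually the incorrect one, but it may be the sole fragment that represents the sample.
2. Find two lineages that jointly account for the variants, and mark which fragments support each. This shows which positions are worth retesting.
3. Inspect raw reads in the discordant fragment's overlaps. Mismatches at lineage markers point to different templates.
4. Amplify and sequence that entire fragment again from stock DNA, with a blank. Include the overlaps, which can reveal an incorrect neighbor.
5. Always sequence one lineage-informative segment of the majority from stock as well. Overlaps can lack markers, and a successful repeat in step 4 is exactly what you get when all the other fragments came from different DNA.
6. If the conflict disappears and the majority is confirmed, substitute the new fragment. If both reproduce, assess the variants as private mutations.
7. If any fresh read contradicts the majority, resequence the full genome, and assign the haplogroup only from that new assembly.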